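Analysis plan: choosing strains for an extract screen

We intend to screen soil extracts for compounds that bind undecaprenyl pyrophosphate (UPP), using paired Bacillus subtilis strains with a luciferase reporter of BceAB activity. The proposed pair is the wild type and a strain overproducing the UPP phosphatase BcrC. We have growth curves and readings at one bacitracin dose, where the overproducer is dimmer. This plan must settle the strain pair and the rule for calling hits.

The hit rule depends on whether the difference between strains reflects UPP. Excess BcrC can halve output nonspecifically in healthy cells, so selecting for dimness could fill our list with compounds that bind something else. We will treat the existing readings as inconclusive and validate the pair first.

1. We will add a bcrC deletion, checking in a pathway model that it should accumulate UPP while sparing neighboring intermediates. At low occupancy, complex concentration is about [drug][UPP]/Kd, so extra UPP should reduce the dose required. Accumulation may show this more clearly than depletion.

2. Each strain will receive a subinhibitory bacitracin series, reaching the plateau where possible. Drug-free wells will test whether UPP alone signals. We will read luminescence per OD at early steady state, around 30 minutes.

3. After comparing raw plateaus, we will scale each strain from its own minimum to its own maximum and fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h is the slope. An extra sum-of-squares F test will compare shared and separate EC50 values.

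4. We will repeat this with mersacidin, which activates BceAB through lipid II, and with nisin on a PsdAB reporter. These controls are decisive. Neither growth curves nor an inactive enzyme can replace them, since catalysis itself may disturb the pathway.

5. We will complement the deletion and, because BceAB regulates its own production, confirm the effect with bceAB under an independent promoter.

A pair qualifies if its bacitracin EC50 shifts while curve shape and controls stay unchanged. Extracts showing a similar shift will become candidates for direct binding assays. A pair with lower plateaus, overlapping scaled curves and similarly weakened controls will be rejected.

Support for this approach comes from one organism with modeled UPP pools, and results elsewhere are mixed. Whoever runs the screen must verify it with these known drugs before using any extracts.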